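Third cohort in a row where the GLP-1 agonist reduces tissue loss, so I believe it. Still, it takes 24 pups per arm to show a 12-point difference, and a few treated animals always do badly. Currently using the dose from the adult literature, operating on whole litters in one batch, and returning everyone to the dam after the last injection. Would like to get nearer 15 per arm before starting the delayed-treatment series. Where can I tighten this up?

I'd tighten the batch timing first, since your pups wait different lengths of time between ligation and hypoxia, all away from the dam. Smaller, treatment-balanced batches, a fixed recovery with her, measured body temperatures and prompt return after injection should help.

Your numbers imply an SD near 14.5, and 15 per arm needs about 11, or a 15-point effect. Before using more pups, refit all three cohorts with litter and sex, then plot residuals against operating order and first-day weight gain.

If the poor responders gained little, the adult dose may be suppressing suckling, so pilot a third of it. If vehicle pups show the same pattern, it's probably just severe injury. Semaglutide can also cause hypoglycaemia in injured pups, which worsens damage. Your agonist may not, so check both arms at baseline and 0.5, 2 and 24 hours. If glucose falls, give 2 mg/g orally, recheck and try the lower dose.

Delayed treatment will probably shrink the effect, so budget for 24 until the SD actually falls.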